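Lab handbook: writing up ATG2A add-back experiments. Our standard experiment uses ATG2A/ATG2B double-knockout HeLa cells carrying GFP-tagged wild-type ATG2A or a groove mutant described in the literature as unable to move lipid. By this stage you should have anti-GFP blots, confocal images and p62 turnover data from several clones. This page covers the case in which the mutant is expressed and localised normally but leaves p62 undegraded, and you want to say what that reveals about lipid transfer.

Confirm that the mutant still tethers membranes before you attribute its failure to lipid transfer.

1. Find out whether anyone has measured tethering for these exact substitutions under comparable conditions. Some such mutants may lose both activities, although this rests on a single unquantified in vitro observation. Correct localisation shows only that the protein reaches one membrane.
2. If nobody has, compare purified mutant and wild type for capture of fluorescent liposomes by bead-bound membranes. This tests whether they hold two membranes together.
3. Titrate both proteins, because saturation can disguise a weak tether. Run a protein-free sample, because native vesicles can bind liposomes unaided.
4. Assay transfer with matching lipids, vesicle sizes and partners, since WIPI4 and membrane-anchored LC3B boost both activities. Do not rely on this assay alone, as weak tethering also lowers its signal.
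5. Claim support for a transfer requirement only if tethering survives while transfer is lost. Otherwise, report that the residues matter beyond targeting and that either activity could explain the phenotype. Extra clones cannot decide this, because all carry the same mutant.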